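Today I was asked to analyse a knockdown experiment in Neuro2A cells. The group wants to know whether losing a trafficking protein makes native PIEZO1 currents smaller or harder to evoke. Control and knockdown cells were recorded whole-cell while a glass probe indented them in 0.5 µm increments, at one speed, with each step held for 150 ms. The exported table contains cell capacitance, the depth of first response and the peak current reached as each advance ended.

Before starting, I should ask whether the hold matters here. A cell relaxes beneath a stationary probe, so the current probably decays partly because the force fades and channels deactivate. That can make a channel with badly impaired inactivation look normal. If I were comparing decay constants, I would want cell-attached pressure clamp, especially for a negative result. Laboratories disagree about the size of that bias, so anyone making a kinetic claim should check with both stimuli.

My table, however, contains only thresholds and peaks, all reached by the time the probe stopped. Nothing in it depends on the later decay, and the question concerns response size and threshold. Poking is suitable for both.

I will go ahead with the usual analysis. I will divide each peak by capacitance, plot current density against depth beyond contact, and compare groups at matched depths, treating each cell as one observation. I will compare thresholds separately and include nonresponding cells in the report. The conclusion will describe poke-evoked amplitude and threshold, and it needs no extra recordings.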